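One amino acid change, L95D, stops copies of a horse virus's Rev protein from clustering. It also stops Rev from accumulating properly in the nucleus, where it collects RNA for export. The resulting export failure makes clustering seem vital even for RNAs that scarcely need it.

The S94A mutation is used to detach the gene regulator YAP from its partner TEAD, but loosens its association with SRF as well. In mammary cells, responses that need SRF get credited to TEAD. Both alterations reach further than their labels suggest.

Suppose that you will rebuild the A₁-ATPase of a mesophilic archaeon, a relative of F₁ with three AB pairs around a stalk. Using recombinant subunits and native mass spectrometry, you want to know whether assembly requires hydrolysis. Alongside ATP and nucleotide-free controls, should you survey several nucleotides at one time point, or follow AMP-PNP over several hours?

The time course lets one alteration speak for one function, although shared parts may transmit its effects to others.

| Alteration | Intended loss | Additional loss |
|---|---|---|
| Rev L95D | Clustering | Nuclear location |
| YAP S94A | TEAD binding | SRF association |
| AMP-PNP | Hydrolysis | Possibly a stable, complete ring |

A persistent partial ring could thus be misread as a requirement for hydrolysis.

Choose the survey, because analogues need not behave alike. In one bacterial F₁, AMP-PNP can give only two of the three αβ pairs, whereas ADP and ATPγS give all three. Even for F₁ the reports disagree, so treat this as a possibility to test in A₁. Compare those three ligands with your controls, starting at 2 mM each of nucleotide and MgCl₂. Calculate masses for the stalk plus one, two and three pairs, and look for the third separately in every condition, interpreting its absence only if ATP shows it.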